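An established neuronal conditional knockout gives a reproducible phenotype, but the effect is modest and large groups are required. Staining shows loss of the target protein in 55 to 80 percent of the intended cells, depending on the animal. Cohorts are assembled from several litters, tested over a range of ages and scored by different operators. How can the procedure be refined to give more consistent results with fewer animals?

The biggest gain will probably come from making deletion more complete, because a range of 55 to 80 percent both dilutes the effect and adds variance. First, plot phenotype against deletion in your existing animals, and fit litter, age, sex and operator to see which matter. A clear slope points to deletion, whereas similar scatter in controls points to the testing.

- Breed flox/null animals, so that Cre has only one allele to recombine. Include Cre-positive heterozygous controls to check that one functional allele is sufficient. Keep Cre copy number and parental source the same throughout, and genotype for unintended germline deletion.

- If the driver is a knock-in that leaves its host gene working, consider two Cre copies, since one can be too little, as with Crh-IRES-Cre and floxed Bmal1. This doesn't hold everywhere, so first stain a few animals with one and two copies, genotyping both the wild-type and knock-in alleles. Switch only if deletion improves and Cre/Cre controls without the floxed allele are normal.

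- Test within a window of about two weeks, such as 10 to 12 weeks of age. If your staining shows that loss increases with age, choose a later window, since the protein may simply be slow to clear.

- Compare same-sex littermates and treat litter as a block. Timed matings will give you fewer, larger cohorts, each balanced for genotype.

- Use one blinded operator per cohort, with fixed habituation and time of day. Score automatically or from video, and if several people are needed, give each equal numbers of both genotypes.

- Average two or three sessions per animal if the assay tolerates repetition, as this is often the cheapest way to reduce noise.

- Quantify deletion in every knockout with a standard, blinded count. Use it in a planned dose-response analysis, rather than excluding weak animals afterward.

Choose one primary outcome, and recalculate group size after a refined cohort. Raising the standardized effect from 0.8 to 1.2 cuts the requirement from about 26 to 12 per group at 80 percent power and a two-sided alpha of 0.05.

If deletion stays patchy, check whether the spared cells express Cre at all, because neither a null allele nor a second Cre copy will help cells where the driver is silent. A better driver is then the answer, or AAV-Cre if the population is compact and adult deletion suits the question.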